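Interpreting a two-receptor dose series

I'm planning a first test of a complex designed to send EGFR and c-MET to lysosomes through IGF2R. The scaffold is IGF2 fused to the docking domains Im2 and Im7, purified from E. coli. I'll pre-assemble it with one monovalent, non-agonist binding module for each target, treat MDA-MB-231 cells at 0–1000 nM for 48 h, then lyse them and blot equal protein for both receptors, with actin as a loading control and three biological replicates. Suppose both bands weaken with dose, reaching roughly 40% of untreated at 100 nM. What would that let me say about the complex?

Let's draw one complex: one IGF2, one EGFR binder and one c-MET binder. Could it remove the receptors just by crosslinking them? Clustering can drive degradation, but building a cluster generally takes multiple binding sites for a target, and we have one non-agonist site for each. We could tether one EGFR to one c-MET, but we can't readily build a lattice, so this is an unlikely explanation for losing 60% of both.

Next, we ask whether the bands could fade without the receptors being lost. We're blotting whole lysate, so receptors that have merely moved into endosomes still count, and denaturation removes binders that might mask an epitope. Equal protein loading and actin cover differences in the amount of material.

So we can say that the complex lowers total EGFR and c-MET in MDA-MB-231 cells in a dose-dependent way, by about 60% at 100 nM after 48 hours. That is a successful first test, consistent with the design. The blot measures abundance, so assigning the loss to IGF2R and lysosomes is our next experiment, where we would look for rescue by IGF2R knockdown and by a lysosomal inhibitor over a shorter treatment.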